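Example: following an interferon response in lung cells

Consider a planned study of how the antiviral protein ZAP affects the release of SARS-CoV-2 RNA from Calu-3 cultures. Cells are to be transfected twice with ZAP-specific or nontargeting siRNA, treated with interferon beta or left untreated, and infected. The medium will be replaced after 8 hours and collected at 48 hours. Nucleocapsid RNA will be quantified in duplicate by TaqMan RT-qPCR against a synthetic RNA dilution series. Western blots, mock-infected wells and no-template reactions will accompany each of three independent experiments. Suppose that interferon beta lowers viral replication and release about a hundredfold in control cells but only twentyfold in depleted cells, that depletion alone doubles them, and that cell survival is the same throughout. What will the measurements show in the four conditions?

RT-qPCR counts nucleocapsid sequences whether or not they are inside infectious particles. That matters little here, because RNA release is the quantity under study. The medium change removes most of the inoculum, and equal survival makes unequal leakage from dying cells unlikely.

With untreated control cells set to 1, the readings will be about 0.01 for interferon-treated controls, 2 for untreated depleted cells and 0.1 for interferon-treated depleted cells. Mock wells and no-template reactions should be negative, and blots should show less ZAP after depletion. Losing ZAP thus raises released RNA twofold without interferon and tenfold with it, indicating that ZAP contributes part of interferon's protection.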